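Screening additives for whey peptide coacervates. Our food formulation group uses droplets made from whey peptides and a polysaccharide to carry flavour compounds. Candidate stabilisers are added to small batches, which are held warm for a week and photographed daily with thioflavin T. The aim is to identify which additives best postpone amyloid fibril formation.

A quick verdict from unchanged photographs could pass a useless additive, because droplets may stay round and equally bright while fibrils form. This is not established for every material, so check each formulation.

1. Record whole-sample thioflavin T fluorescence from mixing, to capture signal wherever fibrils grow.
2. Subtract matching peptide-free blanks, since other ingredients may contribute fluorescence.
3. Rank clearly rising curves by their time to halfway between starting signal and plateau. Later means slower.
4. Confirm new, unbranched fibrils by electron microscopy. Inspect flat-curve batches too, because some fibrils stain poorly.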